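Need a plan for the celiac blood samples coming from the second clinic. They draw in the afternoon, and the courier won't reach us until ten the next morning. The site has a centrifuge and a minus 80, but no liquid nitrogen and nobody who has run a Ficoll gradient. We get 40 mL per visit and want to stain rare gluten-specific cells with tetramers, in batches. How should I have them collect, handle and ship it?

I'd have them ship whole blood overnight at room temperature, then isolate and freeze the PBMCs yourself. An 18 to 20 hour delay is generally workable for CD4 tetramer staining, and safer than relying on inexperienced processing.

Have them fill four 10 mL sodium heparin tubes, invert eight to ten times, and record the draw time. Tubes should stay unspun at 18 to 25°C, never refrigerated. Supply an insulated shipper with room temperature phase change packs, compliant leakproof packaging and a temperature logger. Book draws Monday to Thursday, as late as possible. If there is a gluten challenge, draw at baseline and six days after it starts.

On arrival, dilute 1:1 in PBS and spin over Ficoll at 400 g for 30 minutes at room temperature, brake off. Expect roughly 30 to 60 million PBMCs. Freeze at 10 to 20 million per mL in 90% FBS with 10% DMSO, using a controlled cooling container at minus 80, and transfer to liquid nitrogen within a few days.

Budget a whole visit per stain, since treated patients may have only a few specific cells per million CD4 cells. Thaw each patient's visits together with DNase, stain with HLA-matched tetramers, and enrich magnetically. Include a viability dye and a CD14, CD15 and CD19 dump channel, because older blood carries granulocytes into the interface.

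If deliveries often exceed 24 hours, switch to heparin CPT tubes, provided their centrifuge has a swinging bucket rotor that fits them. They spin within two hours at 1,500 to 1,800 g for 20 minutes, invert, and ship at room temperature.

Before starting, split a known positive donor's blood between immediate processing and the real courier route. If you'll compare clinics, hold your local blood overnight too, so handling doesn't masquerade as biology.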